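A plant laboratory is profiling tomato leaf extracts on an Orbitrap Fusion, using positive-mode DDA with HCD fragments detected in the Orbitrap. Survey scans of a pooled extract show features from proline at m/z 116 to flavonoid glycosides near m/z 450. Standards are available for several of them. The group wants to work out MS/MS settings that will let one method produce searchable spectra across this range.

Fix the first mass near m/z 85. That value follows from how the spectrum forms.

Fragments made in the collision cell must reach the Orbitrap to be recorded. On the Fusion, those above roughly five times the first mass are poorly detected, probably through inefficient transmission. For a first mass F, the useful window is therefore about F to 5F, well short of the familiar 15F.

Keeping a fragment at m/z H thus requires F of roughly H/5 or more. Quercetin glycosides yield an aglycone ion at 303, requiring about 61. Starting at 50, as on a Q Exactive, covers only about 250 and weakens that ion. Starting at 85 reaches about 425, with gradual losses beyond.

Proline's fragment at 70 now falls outside the window, so add a scan from 50 for precursors below 250.

The ratio is approximate, and laboratories report mixed results. Check it with light, middle and heavy standards at 50, 70, 85 and 100, keeping energy and ion filling constant. Take the lowest start that preserves the absolute intensities of the heavy ions you need.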